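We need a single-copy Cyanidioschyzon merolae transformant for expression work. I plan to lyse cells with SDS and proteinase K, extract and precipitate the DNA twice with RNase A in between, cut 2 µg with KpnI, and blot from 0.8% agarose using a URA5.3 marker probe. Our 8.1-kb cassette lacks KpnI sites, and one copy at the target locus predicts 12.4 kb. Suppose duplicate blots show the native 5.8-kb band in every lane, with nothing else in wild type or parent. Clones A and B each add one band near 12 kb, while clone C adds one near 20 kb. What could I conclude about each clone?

Let's draw the target locus with a KpnI site on either side. Because the enzyme doesn't cut the cassette, tandem copies stay together on one fragment. We therefore count insertion sites by the number of new bands, and copies by their size: one copy gives 12.4 kb, two give 20.5 kb, and three give 28.6 kb.

Could the gel mislead us? Large fragments bunch together in 0.8% agarose, but we would have to confuse 12 kb with 20 kb to miss a second copy, and our blot already separates those. Compression mainly limits how precisely we can size C.

Could a band near 12 kb come from the wrong place? Insertion into native URA5.3 might give 5.8 plus 8.1, or 13.9 kb, which is fairly close. However, this alga is haploid, so we would lose the 5.8-kb band, and every clone retains it. A random insertion would have to match the predicted size by coincidence, which is unlikely beside ordinary homologous targeting.

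Could C simply be partially digested? We would then expect some fully cut 12.4-kb product, along with larger versions of the native fragment. One clean extra band on both blots argues strongly against that.

So we can reasonably conclude that A and B each carry a single copy at the intended locus, and take either forward for expression work, with junction PCR as a quick confirmation of position. C is not the intended single-copy integrant. Its likeliest structure is two tandem copies at the target, although this blot cannot exclude an insertion elsewhere or a rearrangement that removed a flanking KpnI site. A target-flank probe would help distinguish those, but with A and B in hand we can simply set C aside.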